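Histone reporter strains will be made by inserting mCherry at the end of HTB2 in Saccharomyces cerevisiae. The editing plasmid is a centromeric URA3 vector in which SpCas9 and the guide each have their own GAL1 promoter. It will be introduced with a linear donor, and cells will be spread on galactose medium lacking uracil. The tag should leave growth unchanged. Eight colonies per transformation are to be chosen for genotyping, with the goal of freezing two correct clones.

1. Confirm on the map that there are two GAL1 promoters. Recombination between them deletes Cas9 and spares URA3, so growth without uracil does not guarantee a working editor.

2. Let both colony sizes develop, for example over 4 days at 30°C on uracil-free plates with 20 g/L galactose. Cells that have lost Cas9 form large colonies, possibly through avoiding an arrest caused by DNA breaks.

3. Make all eight picks from the small colonies. With a good guide, up to nine in ten carry the insertion. Only around one large colony in twenty does, so eight handsome colonies will often give no tagged clone at all.

4. Patch the picks to obtain more cells. The same medium for 1–2 days at 30°C is suitable.

5. Amplify across the end of HTB2 and sequence the positives, because choosing small colonies cannot make up for a poor guide.

6. Do not reject a clone for having started small, as cells with a harmless tag grow normally without the plasmid. Let two sequence-confirmed clones lose it, and freeze them.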